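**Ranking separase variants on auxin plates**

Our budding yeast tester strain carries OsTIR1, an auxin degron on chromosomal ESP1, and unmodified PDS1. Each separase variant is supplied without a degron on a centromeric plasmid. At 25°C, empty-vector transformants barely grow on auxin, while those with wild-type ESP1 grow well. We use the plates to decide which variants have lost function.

1. Confirm which protein is degraded. Partial securin depletion can make separase activity excessive, so that weaker alleles grow better. Here separase itself is removed and securin is intact, so ordinary complementation logic applies.
2. Spot serial dilutions with and without auxin, including wild-type and vector controls to mark full and absent rescue.
3. Score poor rescue as reduced function, because growth depends on the separase that the plasmid supplies.
4. Repeat with independent transformants and blot the failing variants, since low protein abundance also prevents rescue.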